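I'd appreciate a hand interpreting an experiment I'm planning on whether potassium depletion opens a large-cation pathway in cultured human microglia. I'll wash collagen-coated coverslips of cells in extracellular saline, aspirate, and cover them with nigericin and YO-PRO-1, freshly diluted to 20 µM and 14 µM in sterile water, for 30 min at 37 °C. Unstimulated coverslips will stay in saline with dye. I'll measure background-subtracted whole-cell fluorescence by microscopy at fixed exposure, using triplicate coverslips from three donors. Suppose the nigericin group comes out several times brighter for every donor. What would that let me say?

The collagen, saline wash and dye are common to both groups, but the diluent is not. As written, the saline is aspirated and replaced with nigericin and dye in sterile water, leaving the treated cells at nearly zero osmolarity. They will swell and rupture within minutes, and the residual saline film is far too small to protect them for half an hour. YO-PRO-1 will then reach their nucleic acids and fluoresce strongly, easily producing a severalfold increase in every donor without any nigericin.

Nigericin also does more than remove potassium: it acidifies the cytosol and can trigger pyroptotic lysis, particularly in primed cells. That is minor beside the water here, but it could matter once the buffer is corrected.

The brighter signal would most likely reflect osmotic lysis and would say nothing about a pathway opened by potassium depletion. Both reagents should be diluted in extracellular saline and compared with a solvent-matched saline control, while water plus dye alone would demonstrate the artefact. Uptake that precedes LDH release and is suppressed in isotonic high-potassium saline would then support the proposed pathway.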